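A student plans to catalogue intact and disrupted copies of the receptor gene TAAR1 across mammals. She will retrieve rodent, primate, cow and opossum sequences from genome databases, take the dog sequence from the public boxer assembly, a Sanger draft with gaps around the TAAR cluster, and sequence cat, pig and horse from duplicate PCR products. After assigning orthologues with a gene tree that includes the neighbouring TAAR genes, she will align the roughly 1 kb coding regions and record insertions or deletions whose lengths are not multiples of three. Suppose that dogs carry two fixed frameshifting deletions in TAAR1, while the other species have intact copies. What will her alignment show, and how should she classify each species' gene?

Following the dog sequence from chromosome to alignment, I first pass through Sanger reads and assembly, where a miscalled run of bases could become a false frameshift. That matters when a draft is the only evidence, but here the two deletions are real and fixed, so the boxer carries them on both chromosomes. Errors would have to erase both to make the gene look intact, which is very unlikely. An assembly gap could leave the gene behind, but gaps around a cluster need not hit one compact 1 kb coding exon, and missing sequence would be recognisable as missing.

Next the sequence has to be retrieved and named. A search of annotated proteins could skip a pseudogene and return a neighbouring TAAR, but she is using the genomic assembly and a tree containing those neighbours. Two small lesions leave ample sequence for correct placement.

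Finally it enters the alignment. Even if the two deletions summed to a multiple of three, she would record each separately, and the intervening stretch would still be out of frame. The other species provide intact frames for comparison, and duplicate PCR products protect the cat, pig and horse sequences against stray polymerase errors.

I expect two dog-specific gaps whose lengths are not multiples of three, probably with a premature stop downstream of the first. She should classify dog TAAR1 as a disrupted orthologue, or pseudogene, and the rodent, primate, cow, opossum, cat, pig and horse copies as intact.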